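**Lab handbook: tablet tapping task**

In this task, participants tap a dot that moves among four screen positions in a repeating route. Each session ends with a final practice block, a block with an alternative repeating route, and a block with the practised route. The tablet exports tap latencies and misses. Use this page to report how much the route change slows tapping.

1. Preselect two-lap windows, because adaptation begins within two or three laps and dilutes block averages.
2. Plot median correct latency per lap, since these windows are unvalidated. A flat alternative-route curve favours whole-block scoring.
3. Subtract late practice latency from early alternative-route latency to capture the initial cost.
4. Score adaptation as early minus late alternative-route latency, subtracting the final practice block's equivalent to allow for drift.
5. Report recovery separately. Exclude the first three return laps from baselines, because readjustment can shrink the cost further.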